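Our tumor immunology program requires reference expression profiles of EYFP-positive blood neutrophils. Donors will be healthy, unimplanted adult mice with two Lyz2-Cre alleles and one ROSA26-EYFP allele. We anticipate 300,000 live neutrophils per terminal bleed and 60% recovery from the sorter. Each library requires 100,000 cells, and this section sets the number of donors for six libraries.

We will use the standard 60–80% labeling range. A lower figure would be warranted for cells taken from tumors, where neutrophil labeling can drop to about a fifth despite homozygous Cre, although accounts vary and it needs checking locally. Our donors supply healthy blood, so no adjustment applies. Multiplying live cells, labeled fraction and recovery gives 300,000 × 0.6 × 0.6, or 108,000 cells per donor. Six donors will therefore supply six libraries. Routine gating against Cre-negative blood will confirm the fraction during sorting.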